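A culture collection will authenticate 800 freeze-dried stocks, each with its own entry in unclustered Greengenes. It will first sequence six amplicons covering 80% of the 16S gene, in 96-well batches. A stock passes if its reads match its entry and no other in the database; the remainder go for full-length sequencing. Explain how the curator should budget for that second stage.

Model answer. The pass rule demands that a partial description exclude every alternative. How often it can do so depends on how closely the alternatives are packed, as well as on how much is described. Among many near-identical records, it is common for at least one to differ only in the omitted part, and one is sufficient.

The omitted part here is 20% of the gene. A curator who therefore budgeted for 20% of stocks, or 160, would probably run well short, and might mistake correctly labelled stocks for suspect ones.

Six error-free amplicons make only about 40% of unclustered Greengenes entries unique, compared with about 20% for V4. Groups become far smaller, yet most entries are still in one. A provisional budget should therefore cover about 480 stocks.

Cultured strains need not follow the database average, but their entries are known, so the number can be counted. Run in silico PCR on all of Greengenes, keep the read bases without primers, and group entries matching in every region. Budget for each stock whose entry shares a group or fails to amplify, plus a margin for laboratory failures.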